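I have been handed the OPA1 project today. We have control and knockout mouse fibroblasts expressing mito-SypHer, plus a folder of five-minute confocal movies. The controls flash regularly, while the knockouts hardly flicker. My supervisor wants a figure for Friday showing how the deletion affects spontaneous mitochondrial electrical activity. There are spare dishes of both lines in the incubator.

A flash is the pH response to a brief depolarization, so my quiet knockouts could be depolarizing normally without responding. These movies cannot tell me. I'll image the spare dishes with TMRM and SypHer simultaneously, find abrupt, reversible drops in TMRM alone, and then look for a SypHer rise at each onset. The figure needs two values per cell: depolarizations per minute and the fraction accompanied by a flash. Findings differ between labs, so I'll check the relationship here, expecting about 90% or more of control drops to flash.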